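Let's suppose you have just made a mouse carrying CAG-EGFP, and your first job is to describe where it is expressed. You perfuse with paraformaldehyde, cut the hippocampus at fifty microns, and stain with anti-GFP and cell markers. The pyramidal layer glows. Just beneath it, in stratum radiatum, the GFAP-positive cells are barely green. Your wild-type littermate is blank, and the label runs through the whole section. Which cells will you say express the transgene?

If you answered "mostly neurons," you have assumed that your antibody reports both populations adequately. But fixed astrocytes can contain GFP and hardly stain, probably because crosslinking conceals epitopes in cells with little signal to spare. Your littermate checks for false positives, and your depth check tests penetration. Neither tells you what fixation hid.

So warm the tissue before you block it. Give sections fifteen minutes at 80°C in 0.1 M Tris, pH 8.0, with 50 mM glycine, then cool and rinse. Leave their neighbors unheated, and put wild-type tissue through both treatments to set your thresholds. Use anti-GFP on everything, because heat may dim the protein's own glow, and hold the confocal settings constant.

Now ask what fraction of marker-positive astrocytes are green in each set. Does it climb with heating, while the wild type stays dark and the tissue and markers hold up? Then heat from now on. If it doesn't, skip the step. Support here is thin, and I can't tell you how many cells you might be missing, which is why you compare.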